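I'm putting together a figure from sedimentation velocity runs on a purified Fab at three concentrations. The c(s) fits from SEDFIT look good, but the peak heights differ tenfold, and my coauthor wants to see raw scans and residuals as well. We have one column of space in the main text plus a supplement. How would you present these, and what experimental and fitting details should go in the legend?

I'd put the three c(s) distributions in one overlaid panel in the main text, each normalized to its total area, and move the complete scans and residuals to the supplement. A tenfold difference in height is expected if the loadings span a similar range, since the area reflects the signal. Normalizing lets readers see whether the peak shifts with concentration. Scaling to peak height also works for comparing positions, but area better preserves the proportions of species.

Use a range wide enough to show fragments and aggregates, perhaps 0 to 10 S for a Fab near 3.5 to 3.7 S, with a magnified inset if minor species matter. If space allows, stack the scans, fits and residuals for the middle concentration above the overlay, which should satisfy your coauthor.

In the supplement, show every third scan or so for each concentration, with data as points, fits as lines and residuals underneath. Add the residual bitmaps and unnormalized distributions. GUSSI makes these plots directly from SEDFIT output.

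The legend should give:

- The sample concentrations, buffer, pH and temperature.
- The rotor speed, detection method and wavelength.
- The c(s) model, normalization, and whether the axis is experimental s or s20,w.
- The monomer s value, percentage of signal, frictional ratio and RMSD for each run.
- Which scans are displayed and whether systematic noise was subtracted.

Methods can hold the instrument, rotor, centerpiece path length, software versions, s range and resolution, regularization type and confidence level, and whether the meniscus was fitted. Include buffer density, viscosity and partial specific volume, with their sources.

Before finalizing, integrate all three distributions over the same limits and compare their signal-weighted s values. A constant or slightly falling value is consistent with a monomer, while a rise suggests self-association. Keep the regularization settings identical, and avoid interpreting peak width, because weaker signals give broader peaks.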